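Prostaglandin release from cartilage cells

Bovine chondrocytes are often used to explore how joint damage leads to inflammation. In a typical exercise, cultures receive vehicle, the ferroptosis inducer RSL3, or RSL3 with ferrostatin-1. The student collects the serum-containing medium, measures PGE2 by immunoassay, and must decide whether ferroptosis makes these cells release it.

A quick verdict of "complete rescue" could credit ferroptosis with an ordinary drug effect, because ferrostatin-1 can reduce prostaglandin output from healthy cells too. Include ferrostatin-1 alone, and compare RSL3/vehicle with co-treatment/ferrostatin-1 through the interaction in a two-way ANOVA on log concentrations. Dependence is supported when the second ratio is near one and clearly smaller than the first. Similar ratios leave it undecided. Also incubate medium without cells, since dying cultures may simply stop consuming its oxylipins. Speak of release only when induced cultures exceed both that medium and vehicle.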